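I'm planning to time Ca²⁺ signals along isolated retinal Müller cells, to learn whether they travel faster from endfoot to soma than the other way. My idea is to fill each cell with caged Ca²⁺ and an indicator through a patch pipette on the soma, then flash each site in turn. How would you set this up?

I would leave the cells unpatched. A whole-cell pipette exchanges solutes with the cytosol, and in young rodent outer hair cells, loading that way makes apex-to-base spread about threefold slower than in intact, AM-loaded cells. For Müller cells, assume that loading could influence spread too.

Incubate with the AM esters of your cage and indicator, rinse, and image promptly. Flash the endfoot or soma, weakening any flash that produces a plateau. Plot ΔF/F₀ against distance and time, and compare the two front speeds in those intact cells.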